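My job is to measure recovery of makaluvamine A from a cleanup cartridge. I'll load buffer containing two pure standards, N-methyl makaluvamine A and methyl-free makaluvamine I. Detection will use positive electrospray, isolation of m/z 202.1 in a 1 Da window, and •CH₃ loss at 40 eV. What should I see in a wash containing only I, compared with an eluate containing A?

I'm relying on a species generated during measurement, and such steps can have unplanned products, much as PCR creates hybrid duplexes that masquerade as extra splice variants. Indeed, I's core apparently rearranges at this energy and loses •CH₃ despite having no methyl. With unknowns, I'd need formulas, shifted fragments or reference spectra to claim N-methylation.

To inflate this recovery, though, the methyl-free compound must reach the collision cell. Its precursor is m/z 188.08, fourteen units below my window, so it is discarded beforehand. Its ability to lose methyl can't affect my answer, and A's structure is already known.

I expect background from that wash, and a peak for 202.1 → 187.1 from the eluate. I'll use an ordinary calibration curve and divide the amount recovered by the amount loaded.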